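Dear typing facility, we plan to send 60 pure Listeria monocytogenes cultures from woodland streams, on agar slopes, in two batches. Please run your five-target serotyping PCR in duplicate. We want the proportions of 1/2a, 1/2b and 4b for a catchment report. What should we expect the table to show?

Dear colleague, expect agreeing duplicates, but possibly too much 1/2b. You would be naming wild strains by a signature established on familiar ones, and signatures often prove to be shared once the search widens. Chromatin researchers meet this with MPP8, a protein used to locate the silencing complex HUSH, which also binds the genome without it. Your report could likewise credit 1/2b with isolates belonging to 4b and 1/2a, at a rate we cannot predict.

Specifically, prs plus LMOf2365_2059 alone does not guarantee 1/2b, 3b or 7. Surface water also holds 4b strains missing LMOf2365_1900, and 1/2a strains that have lost lmo0737 and acquired LMOf2365_2059. Duplicates will reproduce their bands faithfully. Please order core-genome comparison with serotyped references, or full O and H serology, for every isolate with this pattern. Until then, we will report "PCR profile IIb, serotype unconfirmed".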